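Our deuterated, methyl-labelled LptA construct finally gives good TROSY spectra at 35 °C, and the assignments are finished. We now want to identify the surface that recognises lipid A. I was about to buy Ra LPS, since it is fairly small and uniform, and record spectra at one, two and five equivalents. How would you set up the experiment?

Make smooth LPS your first purchase. Its O-antigen keeps the ligand better dispersed without having to touch LptA, whereas Ra may show nothing even with detergent. Dose by mass, starting near 0.1 mg/mL and aiming for about 0.8 mg/mL, where you should look for modest, clustered shifts that do not saturate. Advance only while peak heights remain close to the ligand-free reference. Domain-wide disappearance, possible at 0.2–0.5 mg/mL, suggests micelle binding and locates no site. Commercial smooth preparations are unproven with these transport proteins, so try yours on one sample first.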